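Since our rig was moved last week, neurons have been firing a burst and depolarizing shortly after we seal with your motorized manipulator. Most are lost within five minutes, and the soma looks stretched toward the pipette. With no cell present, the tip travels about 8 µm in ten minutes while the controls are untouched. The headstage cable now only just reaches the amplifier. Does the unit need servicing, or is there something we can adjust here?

The taut headstage cable is probably pulling the pipette, so servicing is unlikely to be needed. That much drift would explain the stretching, firing and cell loss.

1. Move the amplifier closer, leave a slack loop, and anchor the cable to the air table. Give the pressure tubing slack too.
2. Tighten the manipulator mount, headstage clamp and holder cap, which may have loosened in the move. Replace the holder's gasket if suction moves the tip.
3. Shield the rig from air vents and allow 30 to 60 minutes of warm-up.

Repeat your ten-minute test after each change, aiming for about 1 µm or less. If drift persists, test with the controller off, then send us both measurements and the drift direction so we can assess it for service.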